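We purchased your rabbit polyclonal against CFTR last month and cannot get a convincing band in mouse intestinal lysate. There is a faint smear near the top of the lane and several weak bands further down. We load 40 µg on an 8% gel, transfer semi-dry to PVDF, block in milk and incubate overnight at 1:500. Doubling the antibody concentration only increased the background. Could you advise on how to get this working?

The high smear is most likely aggregated CFTR. If you boil your samples, prepare fresh aliquots and warm them in reducing sample buffer at 37°C for 15 minutes instead. Mature CFTR normally gives a diffuse band around 160 to 180 kDa.

The lower bands may be degradation products or nonspecific binding. Flush the intestine with ice-cold PBS, scrape the mucosa and homogenise immediately with fresh protease inhibitors. As CFTR is scarce in whole tissue, we suggest enriching membranes: clear a detergent-free homogenate at 1,000 g for ten minutes, pellet at 100,000 g for an hour, and load 30 to 50 µg. Some membrane proteins degrade in scrapings, so if the lower bands persist, it may help to shake intact epithelium off well-washed tissue after 30 minutes in cold PBS with 2 mM EDTA. Check that you release crypts too, as they hold much of the CFTR.

Semi-dry transfer can also leave large proteins behind, which staining the gel afterwards will reveal. Use a 6% gel and wet transfer overnight at 30 V and 4°C, with 10% methanol and 0.02% SDS. Keep the antibody at 1:500.

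For the quickest check, run boiled and warmed samples beside a positive control, ideally cells expressing mouse CFTR, and untransfected cells or knockout intestine. If only the control works, concentrate on tissue preparation. If it also fails despite good transfer, please send us the lot number and full blot image so we can investigate the antibody.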